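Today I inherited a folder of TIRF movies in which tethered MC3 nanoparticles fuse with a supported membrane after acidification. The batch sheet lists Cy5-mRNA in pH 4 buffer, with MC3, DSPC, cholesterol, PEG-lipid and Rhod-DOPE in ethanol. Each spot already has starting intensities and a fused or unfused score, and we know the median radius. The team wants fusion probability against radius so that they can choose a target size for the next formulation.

What catches my eye is that the Rhod-DOPE was already in the ethanol. An anionic dye met positively charged MC3 at the same moment as the mRNA, so it may well have been packed inside too. I should expect brightness to go with volume.

My radius axis will therefore be r = median radius × (I/median I)^(1/3), using frames before acidification. The liposome habit of taking a square root would preserve the ranking but stretch the axis. An optimum at twice the median radius would appear at nearly three times, and the team would aim for the wrong size.

This behaviour is known from only a narrow set of MC3 formulations, so I need a check. I'll set aside spots without Cy5 and regress log rhodamine on log Cy5. Assuming uniform loading, a slope around 1 means volume, with Cy5/rhodamine nearly constant across sizes, while 2/3 means area.

The evanescent field also dims large particles, so my radii remain provisional. Before we commit, I'll request scattering-based radii, correct for that dimming, and include a labelled PEG-lipid batch, which should scale as r².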